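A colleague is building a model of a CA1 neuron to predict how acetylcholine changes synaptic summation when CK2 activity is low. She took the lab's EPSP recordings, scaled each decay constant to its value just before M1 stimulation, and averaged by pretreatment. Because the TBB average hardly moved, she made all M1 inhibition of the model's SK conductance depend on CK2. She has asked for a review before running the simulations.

An EPSP's decay arises from several conductances acting together, and a pretreated cell's baseline already includes whatever the drug did to them. TBB can prolong decay even with SK blocked, possibly through NMDA receptors. The agonist may then add little slowing while still removing about half the SK current. Scaling conceals this, so the model could wrongly predict that low CK2 activity protects SK from acetylcholine.

I recommend fitting that link to current measurements. In perforated-patch recordings with 1 μM TTX and 10 μM XE-991, she should collect tails following 100 ms commands from −50 to +10 mV. Readings before stimulation, with agonist and with 100 nM apamin give her conductance multiplier, F = (I_agonist − I_apamin)/(I_baseline − I_apamin).

She should keep CK2 as a required step only if TBB and TMCB both bring F close to 1 relative to vehicle, and should test PKC with Go6976. The simulations should span the confidence intervals and allow for different regulation in spines.

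Laboratories disagree here, so she should also inspect her unscaled baselines and test TBB after apamin herself.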